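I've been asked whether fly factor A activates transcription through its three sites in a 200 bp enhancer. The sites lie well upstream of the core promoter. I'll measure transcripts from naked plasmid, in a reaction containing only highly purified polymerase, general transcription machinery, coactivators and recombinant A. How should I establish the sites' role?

The obvious worry about mutating them is damage to the promoter, but they are too far away for that.

I would, though, be inferring a part's job from what fails without it. That misleads when something left behind does the harm. In virus-infected mice, losing one T cell subset can be deadlier than losing both, possibly because the remaining subset goes unrestrained. Likewise, in embryos, sites can look activating when they really block a repressor, which shows only when mutating its sites too restores expression.

That requires a repressor to be present. Here A is the only sequence-specific regulator in the tube, and there is no chromatin, so it has nothing to hold off.

I'll simply mutate the three sites and run equal amounts of wild-type and mutant template, with and without A. If A raises transcription only from the wild type, it activates through those sites in this system.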